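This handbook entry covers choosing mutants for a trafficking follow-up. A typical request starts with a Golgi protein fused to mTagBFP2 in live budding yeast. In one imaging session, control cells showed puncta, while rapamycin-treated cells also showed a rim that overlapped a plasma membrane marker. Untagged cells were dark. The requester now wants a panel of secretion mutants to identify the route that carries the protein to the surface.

Rims like this can arise from mTagBFP2 itself, whose fusions often show spurious surface signal that varies between experiments.

1. Postpone the mutants, because a rim that vanishes by chance would mimic blocked transport. Neither existing control excludes this.
2. Substitute GFP, preserving promoter, linker, terminus and copy number, so only the fluorophore differs.
3. Score both fusions together, with and without rapamycin, on at least three days. The artifact is known only qualitatively, and this rim could be real.
4. Choose mutants only if GFP rims also follow treatment reproducibly. Otherwise, there is no established movement to explain.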